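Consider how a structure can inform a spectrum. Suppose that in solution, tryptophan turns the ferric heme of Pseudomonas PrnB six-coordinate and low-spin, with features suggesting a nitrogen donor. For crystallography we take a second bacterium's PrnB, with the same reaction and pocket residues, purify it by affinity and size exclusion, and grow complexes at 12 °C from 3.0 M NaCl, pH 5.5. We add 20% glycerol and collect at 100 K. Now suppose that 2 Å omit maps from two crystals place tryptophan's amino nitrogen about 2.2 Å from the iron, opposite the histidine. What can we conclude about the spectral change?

An amino nitrogen about 2.2 Å from iron and opposite histidine is at coordinating distance. Coordinate uncertainty at this resolution, roughly 0.1 to 0.2 Å, is far too small to disguise a nonbonded contact of 3 Å or more, and omit maps from two crystals support the placement. Histidine and amine ligation is also a chemically natural way to produce low-spin ferric heme.

The crystal conditions could conceivably favour a binding mode absent from solution. However, coordination requires an unprotonated amine, so pH 5.5 works against this bond. Salt, glycerol and cooling may shift populations, but the solution spectrum already indicates a nitrogen donor independently. X-rays may reduce some of the iron and alter the precise distance, but are unlikely to reorient tryptophan into a new binding pose at 100 K.

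The use of another bacterium's enzyme would matter if the Pseudomonas protein recruited a different nitrogen ligand when tryptophan bound. With the same pocket residues and reaction, there is little basis for that alternative. Tryptophan's other nitrogen, in the indole, is a poor donor because its lone pair belongs to the aromatic system.

The spectral change is therefore best explained by tryptophan binding directly to the ferric iron through its deprotonated α-amino group, opposite the proximal histidine, to give the six-coordinate low-spin complex. This is a well-supported inference from the homologue, although it does not establish that the complex is a catalytic intermediate.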